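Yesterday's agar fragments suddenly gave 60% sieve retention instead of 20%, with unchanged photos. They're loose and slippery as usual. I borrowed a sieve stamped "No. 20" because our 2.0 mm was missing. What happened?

The borrowed sieve is almost certainly too fine. A US No. 20 has 0.85 mm openings, because the number refers roughly to wires per inch. The 2.0 mm sieve you wanted is a No. 10. Fragments between 0.85 and 2.0 mm that normally pass through were retained, which explains the higher figure with unchanged photos.

To confirm it, look for an aperture on the label or lay a ruler on the mesh. You'll count about eight openings per centimetre on a No. 20 and about four on a No. 10.

If you kept yesterday's material wet, recombine both fractions and pass them through a 2.0 mm sieve with your usual rinse and drain time. Retention should return to around 20%. Otherwise, repeat the run with the No. 20 stacked under a No. 10. The top sieve should hold about 20%, and the two together about 60%. Finer mesh also holds more water, so if you weigh wet, blot the underside the same way each time.

Record yesterday's result as retention above 0.85 mm and keep it out of the 2.0 mm series, since no general conversion exists between them. If the run can't be repeated, your photos can give a rough estimate of the fraction above 2.0 mm, provided you calibrate against earlier runs with both measurements.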